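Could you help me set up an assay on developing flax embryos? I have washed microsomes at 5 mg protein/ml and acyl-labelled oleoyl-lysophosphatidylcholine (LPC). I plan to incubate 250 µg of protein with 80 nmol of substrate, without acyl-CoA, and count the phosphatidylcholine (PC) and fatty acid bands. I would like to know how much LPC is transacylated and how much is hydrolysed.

Measure the LPC already in your membranes first, then add that much or slightly less. Safflower carries about 14 nmol/mg; if flax is similar, your dose exceeds the pool over twentyfold and could make hydrolysis look dominant. Evidence for that shift is thin, so check doses from half to five times your pool. Scrape diacylglycerol too and add its counts to PC, its probable source. Before converting counts to nanomoles, multiply the stock specific activity by added LPC divided by added plus endogenous LPC, because the membranes dilute your label.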